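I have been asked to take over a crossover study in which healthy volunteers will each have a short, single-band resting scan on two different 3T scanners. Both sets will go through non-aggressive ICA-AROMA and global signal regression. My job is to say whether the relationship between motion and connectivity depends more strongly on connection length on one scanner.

One result per scanner won't do. With scans like these, ICA-AROMA picks out different components on every run, shifting cohort motion metrics, and global signal regression makes distance dependence more variable still. I could mistake that for a scanner difference, even with the same volunteers.

I'll freeze preprocessing and exclusions, then redo ICA-AROMA and every subsequent step about ten times per scanner, using new random starts and keeping runs separate. I'll report the mean and range of distance dependence for each scanner, and of the difference between them.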